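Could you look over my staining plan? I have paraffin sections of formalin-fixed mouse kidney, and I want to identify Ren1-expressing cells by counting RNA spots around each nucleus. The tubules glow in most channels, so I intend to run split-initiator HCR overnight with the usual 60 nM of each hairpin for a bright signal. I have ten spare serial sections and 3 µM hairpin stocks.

Keep the overnight incubation, but start at 6 nM per hairpin, which is 1 µL of each stock in 500 µL total. At 60 nM, long amplification can create nonspecific spots that make negative cells look positive, while stopping early would dim real spots against your tubules.

Support for 6 nM comes from one laboratory's work on human material, so check it in kidney. Stain adjacent sections at 6, 20 and 60 nM, each with a no-probe partner to measure background. Adopt the lowest concentration that still detects Ren1 in juxtaglomerular cells.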